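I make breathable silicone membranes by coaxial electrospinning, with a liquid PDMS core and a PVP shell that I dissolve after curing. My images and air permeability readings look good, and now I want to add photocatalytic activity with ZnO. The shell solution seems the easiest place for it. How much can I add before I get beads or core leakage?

Beads and leakage are the wrong guide. A ZnO-loaded shell can spin perfectly and still leave an almost impermeable film after curing and washing, with only around 1 wt% ZnO left. The shell preserves the fiber outline whatever is happening inside. Particles may impede crosslinking or encourage the layers to mix, although neither explanation is proven.

Leave your shell solution as it is, and add the oxide last.

1. Collect on a mesh at 100 °C and hold that temperature for 24 hours.
2. Dissolve the PVP in three changes of ethanol.
3. Cover the supported mat with 0.1–0.35 mg/mL ZnO in isopropanol. Supply about 4–14% of the membrane's mass, dividing that ZnO mass by the concentration to get the volume.
4. Irradiate for two hours at 365 nm and 5 mW/cm², then rinse and dry.

This usually preserves airflow. Confirm it by imaging and measuring the fully washed product beside several plain mats, since even those vary considerably. Then use the lowest loading that gives enough activity over a UV-exposed blank.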